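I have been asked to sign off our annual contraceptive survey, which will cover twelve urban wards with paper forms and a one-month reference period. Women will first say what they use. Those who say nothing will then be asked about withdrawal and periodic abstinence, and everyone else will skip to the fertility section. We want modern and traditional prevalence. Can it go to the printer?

What bothers me is that we follow up only the answers we expect people to forget. If other things also go unspoken, selective probing repairs one category and leaves the rest short. Here the rest includes implants, which women may not think of as something they are doing, and injections they may hesitate to disclose. We could understate modern use, and the skip would also hide women who combine methods.

So, not yet. Asking by name can bring out substantial modern use, even doubling implant and injectable reports. With each woman assigned her most effective method, the modern gain can well exceed the traditional one. Published experience is mixed, so I need a pilot in our wards. I'll remove the skip, have every unmentioned method described to every woman, and print separate columns for volunteered and prompted answers, comparing them ward by ward.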